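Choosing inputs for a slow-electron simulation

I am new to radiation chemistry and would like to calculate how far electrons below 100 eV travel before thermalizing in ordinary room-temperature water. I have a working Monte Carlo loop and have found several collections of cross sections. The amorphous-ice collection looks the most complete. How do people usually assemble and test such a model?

Best answer: Keep that collection for vibrational losses, but get elastic mean free paths from liquid-water data and pick scattering angles from the distributions supplied with them. Ice elastic values make electrons forget their heading too slowly, even when rightly treated as isotropic momentum transfer. Expect overlong distances, notably below 20 eV, which no constant correction cures throughout.

The literature is not unanimous, so check your own output twice. Use photoinjection distances for energies under 2.5 eV, and radiolysis separations, near 7–8 nm root-mean-square, for 8–14 eV. Either alone can flatter a wrong model.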